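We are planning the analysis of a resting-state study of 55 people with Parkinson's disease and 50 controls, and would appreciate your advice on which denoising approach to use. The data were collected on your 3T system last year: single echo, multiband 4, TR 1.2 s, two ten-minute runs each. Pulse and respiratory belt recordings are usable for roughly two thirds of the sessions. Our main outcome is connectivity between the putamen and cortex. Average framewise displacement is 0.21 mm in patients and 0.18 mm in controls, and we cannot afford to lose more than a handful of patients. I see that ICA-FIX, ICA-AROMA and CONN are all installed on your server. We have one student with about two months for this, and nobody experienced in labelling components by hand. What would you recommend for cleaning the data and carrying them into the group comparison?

I'd use CONN with aCompCor and scrubbing. It needs no hand labelling, treats everyone alike, and is manageable in two months. FIX is attractive for multiband data, but only if a pretrained classifier suits your scans and someone can verify it. AROMA needs no training and is my fallback if scrubbing costs too many patients.

- Preprocess with distortion correction if you have field maps, and extract putamen signals unsmoothed to limit contamination from the insula.

- Regress five white matter and five CSF components, six motion parameters and their derivatives, and flagged volumes, then filter at 0.008 to 0.09 Hz. Check that the eroded masks avoid the putamen.

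- Start with CONN's conservative thresholds of 0.5 mm and a global signal z of 3, requiring ten clean minutes across both runs. Count the losses before looking at group results.

- Seed anterior and posterior putamen separately, since Parkinson's affects the posterior part most. Compare Fisher-transformed correlations, adjusting for age, sex and mean displacement, with false discovery rate correction.

- Similar mean displacement can hide different kinds of movement, so also compare the traces' spread, skewness, maximum, frequency balance and Hurst index (persistence). Refit with about five principal components of these standardised features and the mean. That number is uncertain for patients, so add more if the features still predict residual connectivity. Report both models, since adjustment can remove real disease effects.

Confirm that correlations between motion and connectivity centre near zero, then repeat with stricter scrubbing and with global signal regression. Keep the physiological recordings for a RETROICOR check in that subset, since partial use would clean people unequally. Finally, establish whether patients were scanned on or off medication, because levodopa alters putamen connectivity.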